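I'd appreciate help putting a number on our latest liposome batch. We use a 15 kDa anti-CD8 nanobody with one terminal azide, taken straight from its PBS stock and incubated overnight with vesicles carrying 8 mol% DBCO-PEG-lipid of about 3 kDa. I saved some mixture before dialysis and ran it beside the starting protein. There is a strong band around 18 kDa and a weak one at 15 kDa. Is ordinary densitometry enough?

Each attached PEG-lipid adds roughly its own mass to a nanobody's apparent size, so the band shift estimates the number of anchors. Yours gives (18 − 15) / 3 = 1, and ordinary densitometry is enough.

Extra anchors become a concern when a nanobody is treated with TCEP and then meets a dense maleimide surface. Its buried disulfide may open, allowing three lipids to attach. Your protein went directly from PBS into a click reaction with no reduction step, and it has just one azide. There is no reason on that account to lower the reactive lipid fraction.

Use an unsaturated image, subtract the local background, and integrate both bands in the reaction lane. Divide the upper band's signal by their sum and report that as the approximate coupling efficiency. Your sample is the right one, since it still contains the uncoupled protein.

Then purify the batch as planned. Confirm targeting on CD8-positive and CD8-negative cells, with excess free nanobody as a competitor.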